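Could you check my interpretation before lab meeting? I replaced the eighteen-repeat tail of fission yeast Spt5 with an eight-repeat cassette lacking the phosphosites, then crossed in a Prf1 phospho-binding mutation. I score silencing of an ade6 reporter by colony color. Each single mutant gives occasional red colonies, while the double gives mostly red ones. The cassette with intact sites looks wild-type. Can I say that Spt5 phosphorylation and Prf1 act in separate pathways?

The natural first move is to compare the double with the singles and call the excess synergy. But your double carries a third mutation, the loss of ten repeats. Shortening can turn epistasis into strong synergy, even if the cassette control looks normal and the phosphosite mutant alone behaves alike at both lengths.

Synthesize all eighteen repeats with the substitution, integrate them at the endogenous locus, and repeat the cross with matched controls. Assign pathways from those strains. A double resembling the stronger single across biological replicates would support a shared pathway.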